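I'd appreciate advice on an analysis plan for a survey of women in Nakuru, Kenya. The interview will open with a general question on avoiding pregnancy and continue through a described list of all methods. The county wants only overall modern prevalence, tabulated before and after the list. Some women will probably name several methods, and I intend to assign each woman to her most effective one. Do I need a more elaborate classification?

These data arise as a set of methods for each woman, some volunteered and some reported after prompting, which a counting rule then reduces to a category. The rule matters when you compare modern with traditional gains. A woman reporting both pills and withdrawal disappears from the traditional count under most-effective-method coding, which favors the modern side.

Your county wants only modern prevalence. That woman counts once as a modern user under either rule, so both give the same figure. This holds whether her prompted answers reflect real use or overreporting.

Go ahead with your usual coding. Rank modern methods above traditional ones, assign each woman her highest-ranked method, and divide the number of modern users by the number of women interviewed, applying any survey weights. Do this once for volunteered answers and once for all answers.

The gain from prompting differs between labs, and your two figures will let you check its size locally. Send the county both, labeled by how the question was asked, using most-effective-method coding alone.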